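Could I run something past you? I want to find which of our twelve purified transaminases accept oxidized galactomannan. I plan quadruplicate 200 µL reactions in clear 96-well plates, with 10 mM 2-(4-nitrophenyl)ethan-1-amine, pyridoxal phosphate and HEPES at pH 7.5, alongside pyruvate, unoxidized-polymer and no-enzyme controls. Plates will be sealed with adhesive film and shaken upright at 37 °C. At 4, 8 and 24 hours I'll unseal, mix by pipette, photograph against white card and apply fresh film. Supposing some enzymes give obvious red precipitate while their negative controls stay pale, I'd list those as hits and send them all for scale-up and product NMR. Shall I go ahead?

Let's start with where the red comes from. The transaminase converts the donor to nitrophenylacetaldehyde, which condenses with remaining amine and precipitates. We are therefore watching donor consumption, and a false hit would need some way to produce colour without aminating the polymer.

One route is the enzyme turning over its own cofactor, or a keto acid left from purification. That would happen equally with unoxidized polymer, so pale wells there argue against it. The oxidized polymer's aldehydes could also form imines with the donor, or residual oxidant could attack it, but both would occur in the no-enzyme wells too.

The route those controls would miss is a small carbonyl compound formed during oxidation and accepted in place of the polymer. That is possible, depending on how the material was made and cleaned. However, we are only choosing candidates, and every one goes to product NMR, where we look for amination of the galactomannan itself. With twelve enzymes, the likely cost is at worst a few wasted scale-ups.

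Could colour spread from a strong pyruvate well? The donor and its aldehyde are not very volatile at 37 °C, the plates stay upright, and fresh film avoids putting droplets back over the wrong wells. A stray splash is also unlikely to reproduce across four reactions. Viscosity and uneven settling would disturb an absorbance reading, but matter little when we mix and look for obvious red solid. A slow enzyme might stay pale, although 24 hours gives it a reasonable chance, and pyruvate tells us whether it can use this donor at all.

I'd go ahead as planned. I'm fairly confident that obvious precipitate beside pale negative controls will identify enzymes worth scaling up, and the remaining risk of a misleading hit is one your NMR step already addresses.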